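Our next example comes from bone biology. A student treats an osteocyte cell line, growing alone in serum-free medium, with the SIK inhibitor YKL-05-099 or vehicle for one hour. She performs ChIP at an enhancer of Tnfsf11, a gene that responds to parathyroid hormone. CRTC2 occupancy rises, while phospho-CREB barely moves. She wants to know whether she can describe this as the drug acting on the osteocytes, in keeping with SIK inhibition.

Data like these come from crosslinking proteins to DNA, pulling down one protein, and counting the DNA fragments that come with it. SIKs normally keep CRTC2 phosphorylated and outside the nucleus. Inhibit them, and CRTC2 joins CREB at enhancers, with no need for extra CREB phosphorylation.

When would reasoning from that pathway mislead us? It can do so in a living animal, where the drug may raise parathyroid hormone and the tissue then responds to both. There you would follow serum hormones over time and compare an unrelated inhibitor. Labs disagree about that rise, so you would have to check it in your own animals.

But look at what is in her dish. She has osteocytes and serum-free medium, with no parathyroid tissue to release the hormone. A hormone time course would tell her nothing.

So she proceeds as usual. She divides the normalized treated signal by the vehicle signal, checks the raw counts and replicates, and reports that the drug acts on these cells to recruit CRTC2, consistent with SIK inhibition. Her reading is right.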